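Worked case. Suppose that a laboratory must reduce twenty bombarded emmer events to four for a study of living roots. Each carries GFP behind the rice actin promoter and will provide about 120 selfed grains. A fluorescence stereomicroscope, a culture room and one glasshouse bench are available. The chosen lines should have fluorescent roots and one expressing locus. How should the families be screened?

The material that is easiest to score is not the material that will be studied. Whenever one tissue stands in for another, shared inheritance is being taken for shared expression, although a gene can be active in one and silent in the other.

The tempting substitute here is endosperm. In bombarded emmer it errs on the generous side, for reasons still unproven, and could award bench space to a line with dark roots. Even under a constitutive promoter, about one positive endosperm in ten yields no expressing seedling, and in a few events all of them fail. Segregation of 3:1 in endosperm is no guarantee, so each family needs a paired screen.

Isolate embryos 20–25 days after anthesis, regardless of endosperm colour, and germinate them for a few days. Class each grain as positive in both tissues, endosperm only, embryo only or neither. Test the tissues separately against 1:1, 3:1 and 15:1, rejecting any ratio with chi-square above 3.84 and allowing that none may fit. Choose four events whose seedlings fit 3:1 and agree with their own endosperms. Pot up individuals with fluorescent roots, and recheck their progeny.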